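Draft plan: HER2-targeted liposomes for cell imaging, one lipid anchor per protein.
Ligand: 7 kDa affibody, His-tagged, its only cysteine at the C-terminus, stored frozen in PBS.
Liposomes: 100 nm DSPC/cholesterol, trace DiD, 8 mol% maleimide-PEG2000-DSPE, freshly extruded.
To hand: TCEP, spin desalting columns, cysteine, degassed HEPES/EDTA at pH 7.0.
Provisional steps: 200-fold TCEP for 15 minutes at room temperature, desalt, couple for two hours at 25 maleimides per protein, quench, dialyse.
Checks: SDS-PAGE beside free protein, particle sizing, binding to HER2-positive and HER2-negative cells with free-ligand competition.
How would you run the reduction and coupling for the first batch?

A lone terminal cysteine stored in PBS may well have formed disulfide dimers, so reduction is worthwhile. That disulfide is exposed, however, and there is at most one for every two proteins. A few equivalents of TCEP should open it, whereas 200 equivalents place a heavy demand on the desalting step.

Although TCEP contains no thiol, it does react with maleimides. Of the 25 maleimides per protein, roughly half face the liposome interior, leaving about twelve accessible before any hydrolysis during warm extrusion. If a spin column passed just 2% to 5% of the TCEP, four to ten equivalents would enter the coupling and could consume much of that supply. A 7 kDa protein also sits near the exclusion limit of common spin resins, so repeated desalting could cost considerable ligand. The actual carryover is uncertain, but starting with less TCEP removes most of this risk at almost no cost.

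Adding more liposomes would compensate too, but would lower the number of ligands on each. There is also some risk that a tethered affibody gains extra anchors through its lysines on such a maleimide-rich surface. At pH 7.0, with a two-hour reaction and a prompt quench, thiols are strongly favoured, and the planned gel should show multiple anchors as further shifted bands. Degassed buffer and EDTA limit reoxidation, while the single cysteine makes bridging between liposomes unlikely. Sizing and the competition experiment already cover aggregation and binding specificity.

For the first batch, I would reduce the concentrated affibody with about five equivalents of neutralised TCEP for 30 to 60 minutes at room temperature. Desalt once into degassed HEPES/EDTA, using a resin whose cutoff is below the protein's mass, and add it immediately to the fresh liposomes at 25 total maleimides per protein. Couple for two hours, quench with excess cysteine, and dialyse through a membrane that readily passes free affibody and its dimer before running your listed checks.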